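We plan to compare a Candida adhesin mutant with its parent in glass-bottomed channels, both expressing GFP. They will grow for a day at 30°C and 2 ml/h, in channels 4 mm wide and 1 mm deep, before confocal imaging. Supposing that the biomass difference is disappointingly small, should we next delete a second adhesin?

First consider that you're inferring attachment from position. An image credits a structure with whatever rests on it. In epithelial cultures, stray cells lying on the sheet get scored as members of it, exaggerating reporter delivery.

Your flow is very gentle, so I suspect that settled yeast would pass for biofilm, making a severe defect look partial. This is known for bacteria, and needs checking in yours.

Before deleting anything, raise the flow stepwise in spare parent channels until drifting cells vanish and biomass levels off without tearing. Flush every channel at that rate, for the same time, and image the same fields before and after. If loose cells hide the defect, the gap should widen. Call the remaining clumps biofilm only once a yeast viability stain shows them alive.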